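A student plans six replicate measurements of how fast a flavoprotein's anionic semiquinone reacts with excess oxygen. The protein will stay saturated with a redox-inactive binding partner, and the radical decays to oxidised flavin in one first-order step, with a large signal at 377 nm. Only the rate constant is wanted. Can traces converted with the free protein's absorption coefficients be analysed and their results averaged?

The coefficients are borrowed, and a wrong fixed input ordinarily biases the fitted outputs. Air pollution models that omit gas combustion, for instance, can overstate garbage burning, probably by reassigning shared chemical markers. Likewise, a partner can depress semiquinone absorbance even when it increases the yield, making free-protein coefficients undercount the radical.

Ask, however, which output receives the error. With the protein bound throughout, wrong coefficients only rescale and shift the trace. They alter its amplitude and baseline, but an exponential has the same half-life however it is scaled. The concentrations may well be wrong, and the rate constant is unaffected.

The student should proceed as planned, fitting each trace to a single exponential with free amplitude and baseline, and reporting the mean of the six rate constants with its standard error.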